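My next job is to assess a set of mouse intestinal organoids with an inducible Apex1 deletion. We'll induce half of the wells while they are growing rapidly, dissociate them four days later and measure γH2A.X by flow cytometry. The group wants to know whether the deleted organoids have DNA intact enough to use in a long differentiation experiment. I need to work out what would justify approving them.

A quick approval based on faint staining could pass badly damaged organoids. In proliferating mouse lymph node T cells, Apex1 loss can lower γH2A.X from a high healthy baseline while abasic sites accumulate. Findings vary between labs and may not extend to organoids, so I'll check the direction here, comparing live cells early and late, overall and matched for division and DNA content. Above all, I'll quantify abasic sites with an aldehyde-reactive probe and measure cleaved caspase-3. I'll approve the organoids only if both stay near the uninduced levels.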